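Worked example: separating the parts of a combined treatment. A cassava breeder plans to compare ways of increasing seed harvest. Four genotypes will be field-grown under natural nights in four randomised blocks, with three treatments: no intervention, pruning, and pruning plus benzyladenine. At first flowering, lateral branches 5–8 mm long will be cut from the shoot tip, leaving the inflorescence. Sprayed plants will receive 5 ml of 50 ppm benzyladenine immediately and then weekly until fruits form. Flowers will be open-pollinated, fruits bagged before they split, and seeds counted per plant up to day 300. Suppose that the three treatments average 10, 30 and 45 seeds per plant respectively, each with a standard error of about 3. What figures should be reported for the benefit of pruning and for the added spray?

Subtracting treatment means works when each comparison adds one intervention, the plots respond independently, and the outcome captures the intervention's costs as well as its gains. The first condition holds here, because pruning is compared with no intervention and the spray is compared with pruning alone. Cassava gives two reasons to examine the others.

Cassava forks when it flowers, and the branches removed would have carried later inflorescences. A count confined to the first inflorescence could therefore flatter pruning. Here, however, seeds are counted per plant up to day 300, so later flowering lost within that period is already charged against the treatment. Bagging also keeps the explosively splitting fruits from losing their seed.

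Benzyladenine can convert male flowers to female, so sprayed plants may depend partly on their neighbours for pollen. For pollen shortage to distort the comparison seriously, it would have to affect the treatments very differently. With insect pollination, four genotypes and two thirds of the plants unsprayed in the same blocks, that is unlikely. It would also tend to understate the spray's benefit. A nursery in which every plant is sprayed should nevertheless retain some unsprayed pollen donors.

Treating the means as independent, each difference has a standard error of √(3² + 3²), or about 4.2 seeds. The final intervals should come from the blocked analysis of plots, but roughly two standard errors is an adequate guide.

Pruning should be reported as adding 20 seeds per plant, with an approximate 95% interval of 11 to 29, a threefold yield. The spray adds a further 15 seeds per pruned plant, with an interval of about 6 to 24, or 50% over pruning alone. Together they add 35 seeds, giving 4.5 times the untreated yield. These figures are averages over the four genotypes to day 300, and the spray figure applies to pruned plants, since benzyladenine alone was not tested.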